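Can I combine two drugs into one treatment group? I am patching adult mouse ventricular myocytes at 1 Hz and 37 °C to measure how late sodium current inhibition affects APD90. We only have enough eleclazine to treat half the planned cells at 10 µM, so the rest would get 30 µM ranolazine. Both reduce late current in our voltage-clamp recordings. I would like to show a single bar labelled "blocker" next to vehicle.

Keep them apart, because they are likely to push APD90 in opposite directions. Eleclazine at 10 µM shortens it, including in wild-type mouse cells, whereas ranolazine at 30 µM prolongs it. A combined bar could land near zero and persuade you that late current does nothing.

Your voltage-clamp data show that both drugs reach the intended target, but say nothing about what else they affect. Ranolazine presumably alters other currents. Its well-known IKr block is an unlikely explanation, since that current hardly contributes in adult mice.

For every cell, divide the change in APD90 by its baseline value and multiply by 100. Compare each drug separately against vehicle cells followed for equally long. Also look at APD90 minus APD25, as the effect may lie entirely in late repolarization.

Base your conclusion on eleclazine, because it is more selective. Shortening there suggests that basal late current helps set APD90. Only limited data support these predictions, so spend your present stock on a pilot and use the result to decide how much more to order.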